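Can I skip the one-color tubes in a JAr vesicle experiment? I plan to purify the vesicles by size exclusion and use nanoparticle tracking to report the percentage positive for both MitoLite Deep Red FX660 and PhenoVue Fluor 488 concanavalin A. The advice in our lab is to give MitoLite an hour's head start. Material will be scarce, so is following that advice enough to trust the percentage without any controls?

You can rely on the order, but you still need the controls before starting a series. With JAr vesicles, adding the two dyes together all but eliminates the MitoLite-positive count. Giving MitoLite a head start yields a distinct population in each channel. However, each retains anywhere from about two thirds to all of its single-stain positives, and a shortfall of a third would matter to your percentage. The hour is also just a sensible starting interval.

Use 10 µL aliquots at about 1 × 10¹⁰ particles/mL. Give one 1 µL of MitoLite diluted 1:50 in PBS, then 1 µL of 480 nM concanavalin A an hour later, without washing. After two hours in total, in the dark at room temperature, dilute to 1 mL with PBS. Match doses, volumes and exposure times in the single stains, and include a blank with both dyes and no vesicles.

Divide each fluorescent concentration by the scatter concentration. If a channel trails its single stain by more than replicate variation, treat double positives as underestimates and first try less lectin or longer with MitoLite. Set aside part of your first preparation for this comparison.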